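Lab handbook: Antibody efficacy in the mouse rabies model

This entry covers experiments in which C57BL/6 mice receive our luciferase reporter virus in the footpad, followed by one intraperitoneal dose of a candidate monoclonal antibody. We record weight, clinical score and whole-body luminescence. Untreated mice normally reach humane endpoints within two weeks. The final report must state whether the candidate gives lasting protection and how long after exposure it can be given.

Reserve housing for at least four months. One dose may only defer disease, so counting healthy mice when the controls die can greatly exaggerate survival.

1. Choose dosing days on both sides of nervous system invasion, as located by imaging, and analyze each separately. Earlier treatment generally protects better, and a few days can separate saving most mice from saving few. Support for a later dose doing better is weak.

2. Measure antibody half-life and calculate the fraction remaining as 0.5^(days since dosing/half-life). With a 13-day half-life, about half to one third remains at two to three weeks, yet virus can surge then. Give early good health little weight, because delay and protection both produce it.

3. Image the footpad, spine and brain of every mouse throughout. Replication can continue in the foot while the head stays dark. Check mice more often when brain signal appears or rises, since illness may follow within days.

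4. Include treated mice without adaptive immunity. They show the delay that antibody provides unaided by that response. If normal mice rebound on the same schedule, host control has probably failed.

5. Follow every survivor to the end. This is the most important step. Normal mice can die more than two months after infection, and those lacking CD4 T cells at around three months.

6. Include an equally neutralizing antibody with disabled Fc effector functions. Survival can depend heavily on those functions, so neutralization alone predicts it poorly.

7. Test apparent cures by quantitative RT-PCR. Imaging can miss fewer than roughly 10,000 transcripts per microgram of brain RNA, and healthy mice can carry viral RNA beyond four months.

Treat differences between small groups cautiously. Other labs' findings are mixed, so verify these patterns for each virus, antibody and dose. They may change with repeat dosing or vaccination, and they never justify delaying human post-exposure prophylaxis.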